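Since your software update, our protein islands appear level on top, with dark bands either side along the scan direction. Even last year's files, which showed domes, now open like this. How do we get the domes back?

Your domes are almost certainly still in the data. Since old files have changed too, the likely cause is that line-by-line flattening is now applied on opening. It fits the islands as though they were background, which pulls down their tops and pushes the neighbouring substrate into dark bands.

Back up the originals first, and avoid saving over them. Open a copy of last year's file and turn off the height channel's line correction, usually called flatten, line fit or line levelling. Check both display and import settings. If the domes return and the bands vanish together, you have confirmed it.

To remove tilt, fit a plane through bare substrate only. If scan lines still need aligning, mask every island with a small margin and apply a zero- or first-order flatten to the remainder. A profile should then show level substrate on both sides. Save this as the default, and check that acquisition saves unflattened data.

If you can't find the setting, open an original in Gwyddion, which is free. Domes there confirm a viewer problem, and you can work there while sending support the file and version number. If the bands remain, the correction was saved into that file, so use a backup or try masked levelling, which often recovers the shape. Redo any height measurements made since the update.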